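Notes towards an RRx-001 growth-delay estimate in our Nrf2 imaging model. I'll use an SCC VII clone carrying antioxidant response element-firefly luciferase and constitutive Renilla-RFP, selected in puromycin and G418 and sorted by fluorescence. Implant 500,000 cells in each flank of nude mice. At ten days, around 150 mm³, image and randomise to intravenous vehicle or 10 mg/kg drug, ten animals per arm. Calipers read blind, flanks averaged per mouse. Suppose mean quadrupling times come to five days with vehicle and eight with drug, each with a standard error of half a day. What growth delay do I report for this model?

I am comparing the time that tumours take to quadruple in two randomised groups, so the question is whether anything besides treatment could separate them. Calipers measure size independently of the reporters, which means that Nrf2 activation or altered luciferin delivery cannot masquerade as a growth effect. Averaging the flanks correctly leaves me with ten independent values per arm.

My first thought is that two selections and a sort may have produced a clone that grows differently from parental SCC VII. That is quite possible, but both arms carry the same clone and are randomised after the tumours establish. Altered take or baseline growth therefore cannot create the difference between them. It could change how well the number transfers to the parental line, but I am estimating the delay in this reporter model itself.

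I also wonder whether the foreign reporter proteins could provoke rejection. To matter, that would have to restrain the tumours appreciably and interact with treatment. Nude mice largely lack the T cells responsible, and controls that reach 150 mm³ in ten days and then quadruple in five show no sign of struggling.

The delay is eight minus five days, and its standard error is the square root of the sum of the two squared errors, or about 0.71 days. With roughly 18 degrees of freedom, I multiply that by 2.1 to get a confidence margin of about 1.5 days.

I would report a growth delay of 3.0 days, with a 95% confidence interval of about 1.5 to 4.5 days, for 10 mg/kg intravenous RRx-001 in this SCC VII reporter clone in nude mice. That corresponds to a 1.6-fold longer time to quadruple from about 150 mm³.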